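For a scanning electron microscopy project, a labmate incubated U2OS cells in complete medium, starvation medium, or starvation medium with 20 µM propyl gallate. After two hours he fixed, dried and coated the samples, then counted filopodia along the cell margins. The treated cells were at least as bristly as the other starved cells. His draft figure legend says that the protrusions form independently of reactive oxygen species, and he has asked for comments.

Micrographs like these can arise when an antioxidant supplies the very signal it was meant to remove. Starved cells probably release superoxide, which propyl gallate converts, as a dismutase would, into H₂O₂ that enters cells and promotes filopodia. His cells were alive during treatment, so electron microscopy records the effect just as fluorescence would. The legend is unsupported.

He should prepare new coverslips, treating each for two hours before fixation. The essential pair is starvation with and without 60 µg/mL catalase. A second pair is complete medium with and without 0.2 mM H₂O₂. He should also apply propyl gallate to fed, starved and catalase-treated starved cells, with equal ethanol throughout, and record number separately from length.

For each independent preparation, mean counts give the fraction inhibited: (starved − starved with catalase) / (starved − fed). Strong inhibition, plus induction by added peroxide, would implicate extracellular H₂O₂. Losing any propyl gallate enhancement under catalase would add support, though it would not prove dismutase activity, since the compound's own oxidation can also yield peroxide.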